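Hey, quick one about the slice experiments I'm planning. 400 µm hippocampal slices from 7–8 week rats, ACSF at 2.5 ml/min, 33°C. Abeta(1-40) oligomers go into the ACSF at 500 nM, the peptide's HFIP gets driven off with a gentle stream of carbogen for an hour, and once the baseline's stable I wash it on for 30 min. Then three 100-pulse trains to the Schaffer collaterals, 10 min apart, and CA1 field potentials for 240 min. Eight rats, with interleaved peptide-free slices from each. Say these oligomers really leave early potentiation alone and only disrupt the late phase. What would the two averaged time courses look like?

The peptide passes from stock into gassed ACSF, through tubing and into the slice. Some will stick to surfaces or aggregate at the gas interface, so 500 nM is nominal. Losses would shrink the effect, but the supposition is that an active dose arrives. Thirty minutes supplies 75 ml, giving many chamber exchanges before induction.

HFIP travels with it. Gassing removes some, but this water-miscible solvent may persist, and the amount depends on the unstated starting volume. Millimolar residues could affect excitability. That would most likely show during wash-on or in early potentiation, whereas mimicking a purely late deficit would require a much more selective action. Giving the peptide-free ACSF the same HFIP and gassing covers this possibility.

The final number is field potential slope relative to baseline. Three spaced trains normally recruit protein-synthesis-dependent late potentiation, and four hours is long enough to reveal its loss. Slice rundown would also lower the slope, but should affect interleaved controls similarly.

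The two averages should therefore overlap through baseline and wash-on, step up together with the trains, and stay close for roughly the first hour. As rough illustrations, both might settle at 160–190% of baseline after the brief post-tetanic peaks. Controls should then hold near 140–170%, while the peptide curve separates gradually over one to two hours and declines toward 100–120% by 240 minutes. The signature is a matched early rise followed by a widening late gap.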